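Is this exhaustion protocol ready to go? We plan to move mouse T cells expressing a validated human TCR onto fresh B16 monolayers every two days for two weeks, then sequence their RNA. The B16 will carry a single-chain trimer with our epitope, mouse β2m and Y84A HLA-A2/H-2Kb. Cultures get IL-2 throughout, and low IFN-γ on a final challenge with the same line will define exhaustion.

Best answer: Look at what supplies the stimulus. You're relying on an off-the-shelf architecture in a cross-species fusion, with no step showing that it still works there. Designs can stop functioning when their components are exchanged, and that is especially easy to miss when the result you expect is itself a lack of response.

If your trimer is inactive, IL-2 may keep the cells going, and the final challenge will give little IFN-γ. You would then label them exhausted and pay to sequence T cells that never recognized the monolayer.

So I wouldn't run it yet. Chimeric HLA-A2/H-2Kb trimers using mouse β2m can provoke nothing from an otherwise effective TCR, and that goes for the disulfide trap as well as Y84A. The cause hasn't been worked out.

Rebuild with human β2m, leave Y84 alone and introduce H74L, using a 15-residue glycine-serine peptide linker without cysteine. This is the best-supported option, but evidence across epitopes is lacking, and no one knows which of the three choices does the work. Check surface human β2m, and confirm your T cells on peptide-pulsed cells expressing the untethered heavy chain. Start the two-week culture only when fresh effectors kill the new line and release IFN-γ against it, while sparing a matched line with an irrelevant epitope.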